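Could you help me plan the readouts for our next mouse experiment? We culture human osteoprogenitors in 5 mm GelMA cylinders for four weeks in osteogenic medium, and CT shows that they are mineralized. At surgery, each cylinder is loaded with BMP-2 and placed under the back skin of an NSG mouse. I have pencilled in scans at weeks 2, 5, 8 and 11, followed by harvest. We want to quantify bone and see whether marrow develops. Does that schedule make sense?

Yes, keep your schedule. A late endpoint is risky when a precultured hydrogel goes under the skin without an osteoinductive factor, because its mineral can be resorbed after about five weeks. Your cylinders receive BMP-2 at surgery, so you can expect bone to form and still be present at week 11. Trabecular bone and marrow take time to develop, which makes your late harvest appropriate.

1. Scan every cylinder just before implantation, and record which mouse and site receives it. This gives each implant its own baseline.

2. Keep the BMP-2 dose, loading procedure and implant position consistent, since differences here can change how much bone forms.

3. Scan at weeks 2, 5, 8 and 11 as planned. Use the same voltage, voxel size and reconstruction settings throughout, and calibrate density with a hydroxyapatite phantom.

4. Outline each implant, excluding the mouse's skeleton, and apply one fixed threshold to all scans. Record mineralized volume and mean mineral density.

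5. Multiply that volume by that density to obtain mineral content. Divide by the implant's baseline content to follow its change over time. If a mouse carries several implants, account for that in the statistics.

6. Harvest at week 11 and fix the explants. Scan them at higher resolution before any decalcification to measure bone volume fraction and trabecular thickness.

7. Section the explants and stain with hematoxylin and eosin. Look for osteocytes within bone matrix and for marrow between the trabeculae, because CT alone cannot establish that mineral is true bone.

8. If you intend to call the bone human, use human-specific markers to check the origin of its cells and matrix. Mouse cells can also contribute bone in response to BMP-2.

You can go ahead and book all four sessions.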